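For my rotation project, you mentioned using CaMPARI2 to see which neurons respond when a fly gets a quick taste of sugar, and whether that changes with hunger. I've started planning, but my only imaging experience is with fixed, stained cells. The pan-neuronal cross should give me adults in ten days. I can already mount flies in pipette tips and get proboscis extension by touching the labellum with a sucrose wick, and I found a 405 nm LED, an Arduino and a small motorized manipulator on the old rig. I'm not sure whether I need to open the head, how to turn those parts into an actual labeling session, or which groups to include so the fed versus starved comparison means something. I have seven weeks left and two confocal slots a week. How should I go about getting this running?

Open the head for your first attempts, since cuticle blocks much of the violet. Wax the fly into a foil or plastic holder, with saline above and the proboscis dry below, and cut a window exposing the subesophageal zone. Practice on spare flies now, and cross Gr64f-GAL4 to CaMPARI2 as a positive control. Intact flies are worth trying once that works.

Have the Arduino advance the wick and trigger the LED driver for two seconds at contact. Start with 100 mM sucrose, roughly 200 mW/cm² at the head, and 10, 20 or 40 touches, 30 seconds apart. If you shorten the pulse to cut background, try starting it 500 to 750 ms after contact, since conversion can lag a brief stimulus. That timing may not hold in flies, so check it against an immediate pulse in your Gr64f controls. Film the contacts and wear violet-blocking glasses. Dissect in cold calcium-free saline and image unfixed with 488 and 561 nm, since fixation weakens the signal. Compare red/green ratios at constant settings.

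Use fed flies and flies starved for 24 hours on wet tissue, each given sucrose plus light, water plus light, or light alone. Let everyone drink water first. Your test is whether sucrose minus water changes with hunger, since starvation can also shift baseline activity.

Spend weeks two and three on dose, four to six collecting about eight flies per group, mixing groups within sessions, and seven on blinded analysis. Reset crosses weekly. If pan-neuronal labeling is unreadable by week four, run the comparison in Gr64f terminals.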